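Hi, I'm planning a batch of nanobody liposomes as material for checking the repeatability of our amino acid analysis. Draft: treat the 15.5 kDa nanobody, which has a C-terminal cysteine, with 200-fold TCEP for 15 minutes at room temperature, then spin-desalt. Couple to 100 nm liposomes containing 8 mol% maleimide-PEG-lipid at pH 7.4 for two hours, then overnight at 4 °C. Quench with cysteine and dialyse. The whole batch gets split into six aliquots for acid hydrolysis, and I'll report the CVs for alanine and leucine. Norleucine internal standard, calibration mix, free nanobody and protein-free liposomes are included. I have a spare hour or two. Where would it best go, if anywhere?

Your six aliquots need to contain equal, measurable amounts of protein in the same lipid matrix. They do not need active nanobody or a particular attachment site. The large TCEP excess might open an internal disulfide, but that leaves the alanine and leucine content unchanged, and acid hydrolysis destroys the fold anyway.

Tight CVs could be misleading if the peaks came from a constant background instead of protein. The protein-free liposomes would expose lipid-derived interference or reagent contamination, while the free nanobody gives the expected alanine-to-leucine ratio. The cysteine quench contributes neither residue in any appreciable amount. Uncoupled nanobody retained during dialysis would also give tight CVs, but legitimately so, because it hydrolyses to the same amino acids and you are not reporting coupling efficiency.

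Poor CVs could reflect too little protein, if coupling were weak and the membrane let free nanobody escape. Residual TCEP can consume maleimide, and maleimide also hydrolyses at pH 7.4. However, desalting removes most of the TCEP, 8 mol% is a generous maleimide loading, and thiol addition is much faster than hydrolysis. Even partial coupling should be measurable at ordinary preparation scales, and the calibration mix will show whether the peaks are near the lower limit. Unequal sampling is unlikely because 100 nm liposomes do not settle appreciably during pipetting, and splitting one batch removes preparation variability. Norleucine corrects for subsequent volume losses, while any scatter from hydrolysing protein amid lipid belongs in the repeatability you want to measure.

Extra work on the conjugation would not make those two CVs more informative. I would leave the hour or two unspent and make the batch as drafted.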